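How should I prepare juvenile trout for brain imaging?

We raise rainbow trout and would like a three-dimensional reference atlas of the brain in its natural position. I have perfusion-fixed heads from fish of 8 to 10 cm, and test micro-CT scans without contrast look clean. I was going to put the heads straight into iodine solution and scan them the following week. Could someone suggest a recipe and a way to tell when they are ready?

Your atlas could end up with dark patches near the eyes that look anatomical but are artefacts. Lenses take up so much iodine that they harden the beam, typically producing a band between them and streaks around them. Scans without contrast give no hint of this, and calibration cannot repair it.

The essential change is to extract both lenses first.

1. Save your unstained scans as baselines.
2. Keeping the specimen damp, open a small slit at the border of cornea and sclera.
3. Divide the suspensory ligament and accommodatory muscle, then pick out the lens with no traction on the eye. Leave the cup in its socket to spare the optic nerve and brain. Repeat on the other side.
4. Put the head, skull unopened, in 50 mL of aqueous 1% iodine plus 2% potassium iodide (w/v). Stir at room temperature, change it daily, and plan on about four days.
5. Scan a pilot head, air and water at each change, using identical settings. Convert grey values g with HU = 1000 × (g − g_water)/(g_water − g_air).
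6. Align each scan with its baseline and look for orbital streaks.
7. Plot profiles through the olfactory bulbs, telencephalon, cerebellum and medulla, missing the ventricles. Follow edge steepness, mean brain-to-cavity contrast and the interquartile range inside the brain.
8. Finish when the slowest region has sharp edges, strong contrast and a range that has begun to fall. A sagging centre suggests too little stain, though myelin also affects the shape.
9. Give each region's shrinkage as 100 × (initial width − final width)/initial width. Expect something like 15% without buffer.

The lens advice rests on limited observation, and the error's size is unknown. You can check it by staining one extra head with intact eyes. If the atlas must include whole eyes, treat neighbouring intensities with caution.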